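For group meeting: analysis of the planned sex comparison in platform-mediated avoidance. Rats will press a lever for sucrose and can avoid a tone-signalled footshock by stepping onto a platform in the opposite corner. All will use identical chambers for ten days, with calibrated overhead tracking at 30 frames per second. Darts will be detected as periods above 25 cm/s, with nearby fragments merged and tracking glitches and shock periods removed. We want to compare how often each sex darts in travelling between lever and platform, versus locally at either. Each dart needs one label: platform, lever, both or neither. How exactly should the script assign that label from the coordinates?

The natural rule is to check which zones the rat occupies during each detected dart. Glitches, shock reactions and fragmentation are already handled, and 30 frames per second gives under a centimetre per frame at threshold, so sampling looks adequate. But the detected dart is only the fast middle of a movement. A rat leaving the lever must accelerate to 25 cm/s and then brake before settling on the platform. In a small chamber, those slower portions could cover much of the journey, so a real crossing could be labelled lever, platform or neither.

That could bias your comparison, because sexes differing in size or acceleration could receive different labels for the same route. Enlarging the zones would blur local movement into travel, and fixed time padding could capture a separate movement. Recovering the whole run seems better.

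I would keep 25 cm/s for detection, then extend each dart backwards and forwards until smoothed speed stays below about 5 cm/s for three frames. Never extend through removed periods, and flag runs cut short by them. Darts sharing one extended run count once. Use the body centre throughout, with two fixed, nonoverlapping zones covering the platform footprint and the area the body occupies during pressing, large enough for either sex. The lower threshold is my starting guess, so check it against a few dozen videos from both sexes and freeze it before comparing groups.

I'm fairly confident that labels from the fast frames alone would undercount crossings, so assign them from the extended path. Label it both if it touches both zones, platform or lever if it touches only that zone, and neither otherwise. Both is your travelling category, while the single zone labels cover local darts, including approaches or departures that never reach the other zone.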